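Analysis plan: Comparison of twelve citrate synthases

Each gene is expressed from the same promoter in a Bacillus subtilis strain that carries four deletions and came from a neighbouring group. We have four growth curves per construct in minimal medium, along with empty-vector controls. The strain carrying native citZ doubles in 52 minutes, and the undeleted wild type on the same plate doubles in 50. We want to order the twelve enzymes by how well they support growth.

Growth distinguishes enzymes only when nothing else in the host holds them all to one low rate. An inherited deletion strain can have such a defect, which shows up as a native rescue far slower than wild type. Here citZ restores 50/52, or 96 percent, of the wild-type rate, so we will use the host as it is. We will fit the exponential slope of ln(OD) against time for each culture, rank the constructs by mean slope with confidence intervals, and report unresolved differences as ties.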